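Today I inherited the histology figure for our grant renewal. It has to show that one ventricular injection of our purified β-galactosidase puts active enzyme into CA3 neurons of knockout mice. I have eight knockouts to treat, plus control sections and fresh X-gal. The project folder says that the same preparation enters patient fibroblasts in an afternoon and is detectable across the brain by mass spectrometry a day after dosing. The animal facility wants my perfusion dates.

Most people would perfuse the next morning, given that folder. But neither cultured cells nor homogenates tell me when neurons in a brain accumulate enzyme. At one day I should expect blue mainly around vessels, with CA3 following at about two days. I will therefore perfuse five mice at 48 hours. The evidence for that timing is slim, so I will hold three until 96 hours in case ours arrives more slowly. If the first set shows only vascular staining, I will wait for the second before doubting delivery.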